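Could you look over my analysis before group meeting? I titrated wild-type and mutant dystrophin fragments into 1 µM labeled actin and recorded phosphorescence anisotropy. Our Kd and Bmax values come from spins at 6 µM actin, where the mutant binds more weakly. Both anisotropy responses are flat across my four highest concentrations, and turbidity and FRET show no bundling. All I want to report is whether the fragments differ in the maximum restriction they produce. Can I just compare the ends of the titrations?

Yes, go ahead. Your 6 µM constants would be a concern if you used them to calculate effects per bound molecule at 1 µM, because they might transfer for only one fragment, or neither. You have observed both plateaus directly, so your comparison requires no occupancy estimate.

Convert each decay's initial and final anisotropies using θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))]. Average the plateau angles, subtract that average from the bare-actin angle, and compare the differences across independent preparations. Present them as maximal restrictions, with their uncertainties.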